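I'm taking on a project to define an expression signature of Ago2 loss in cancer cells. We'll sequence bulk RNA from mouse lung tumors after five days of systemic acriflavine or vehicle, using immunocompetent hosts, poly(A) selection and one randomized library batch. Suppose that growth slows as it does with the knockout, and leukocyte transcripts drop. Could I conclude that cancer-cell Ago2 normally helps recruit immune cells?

Batch effects are everyone's first fear, but these libraries will be randomized and made together.

The harder issue is that I'd be assigning to one cell type the effects of treating them all. A mixed tissue records changes in each of its populations, whatever caused them. If the drug acts directly on leukocytes or their precursors, their transcripts could fall with no message from the cancer cells at all. I'd then label Ago2 a recruiter and build that error into the signature.

It could even have the wrong sign. Deleting Ago2 can triple tumor leukocytes, whereas acriflavine can halve them. Matching growth is no reassurance, since the drug can work without the T and B cells on which the knockout depends. Neither off-target toxicity nor host Ago2 inhibition has been established as the reason, and other labs' findings are mixed, so I need our own comparison.

I'll add knockout and wild-type tumors to the sequencing, and count CD45+ cells per milligram on day five. I'll also sample blood, spleen and drug-treated knockout tumors, where a fall would point away from cancer-cell Ago2. Unless drug and deletion agree both on infiltration and on their growth effects in Rag2-deficient hosts, I'll derive the signature from the knockout alone.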